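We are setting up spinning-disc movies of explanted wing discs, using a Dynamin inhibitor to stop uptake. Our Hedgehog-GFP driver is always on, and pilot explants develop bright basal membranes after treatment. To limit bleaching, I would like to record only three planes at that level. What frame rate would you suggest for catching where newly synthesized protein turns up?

Your always-on driver means the tissue is loaded before the drug arrives. Basal brightness may therefore reflect old protein or total dose. Hedgehog induced as uptake stops tends instead to form apically biased puncta without basal buildup. Switch to inducible expression, start it when you add inhibitor, and trade frame rate for full-depth stacks at about 0.5 µm spacing, lumen included. Compare uninduced, vehicle and always-on explants before narrowing the depth. That expectation comes from limited genetic evidence, and your drug also affects producing cells, so verify that they still secrete.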